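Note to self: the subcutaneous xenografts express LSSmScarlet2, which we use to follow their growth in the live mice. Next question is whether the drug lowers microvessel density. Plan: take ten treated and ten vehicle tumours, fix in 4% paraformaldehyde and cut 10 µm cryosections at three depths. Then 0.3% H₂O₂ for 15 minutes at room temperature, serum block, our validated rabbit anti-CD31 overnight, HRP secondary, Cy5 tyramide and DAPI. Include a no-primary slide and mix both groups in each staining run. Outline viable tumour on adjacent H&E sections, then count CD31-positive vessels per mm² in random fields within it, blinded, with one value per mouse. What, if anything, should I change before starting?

The tumours carry LSSmScarlet2, so the first question is whether any fluorescence surviving fixation could be mistaken for vessels. It is excited by blue light and emits in the orange-red. Cy5 is excited near 640 nm, where the protein should absorb essentially nothing, so an ordinary Cy5 filter set should keep them apart. Even if the drug changes reporter expression, the counts should be unaffected.

Treated tumours might also contain more haemorrhage or inflammatory cells than vehicle tumours, and their peroxidase activity could deposit tyramide. The peroxide step is fairly mild, but it is a normal treatment for fixed cryosections, and the no-primary slide would expose incomplete quenching. I see no reason to strengthen it in advance and risk damaging the tissue or epitope.

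The drug could increase necrosis, which would lower vessel density across a whole section without changing it in living tissue. Outlining viable tumour on adjacent H&E sections deals with that. Treated tumours may be smaller and have proportionally more vascular rim, but random fields at three depths should still estimate each tumour's viable density fairly, and that is the quantity being asked about.

A rabbit primary avoids the background that an anti-mouse secondary would give in mouse tissue. Tyramide can thicken outlines, but that matters less for counts than for stained area, and mixing groups within runs spreads staining variation across both. Blinding and one value per mouse protect the comparison, with ten per group reasonable for a substantial effect.

I would go ahead as planned. My only precaution is to make sure the no-primary slide carries a section from each group, including a bloody region if there is one, and to view it at the Cy5 settings used for counting. I am confident that the design will give a fair comparison of microvessel density, although a small drug effect could still be lost in the variation between mice.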